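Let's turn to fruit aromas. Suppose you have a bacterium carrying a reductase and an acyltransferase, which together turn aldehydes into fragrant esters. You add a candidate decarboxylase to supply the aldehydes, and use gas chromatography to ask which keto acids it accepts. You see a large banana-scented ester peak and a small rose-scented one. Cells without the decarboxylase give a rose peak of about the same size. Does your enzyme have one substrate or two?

You cannot tell yet. If you answered one, you subtracted the control in your head, and assumed that the host keeps contributing just as before.

We have reason to doubt that from plant CYP79 enzymes, which also feed a shared downstream pathway. In leaves, adding a highly active one can make a host-derived product vanish. The observations are few, and competition is only a possible explanation, so you must test your bacterium. But if it happens here, the whole rose peak could be your enzyme's work.

So build one more strain. Give it an equally busy decarboxylase known not to use the rose precursor, and keep everything else the same. Put the unsubtracted peaks from all three strains side by side. Has the rose peak gone from the new strain? Then its survival with your candidate hints at a second substrate, which you should offer to the enzyme alone in vitro.

Don't subtract the new strain either, since enzymes may suppress background unequally. And name the downstream enzymes when you report, because your profile depends on them too.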